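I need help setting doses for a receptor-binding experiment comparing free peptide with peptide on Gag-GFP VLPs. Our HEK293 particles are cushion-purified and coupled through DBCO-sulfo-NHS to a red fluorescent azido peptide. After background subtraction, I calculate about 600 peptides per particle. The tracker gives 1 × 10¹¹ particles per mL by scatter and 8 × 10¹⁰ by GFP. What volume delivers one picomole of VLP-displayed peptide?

A fifth of your particles lack GFP and are probably extracellular vesicles. Vesicles can greatly outreact VLPs from the same culture, and a plausible 3,000 peptides on each would explain your entire signal.

Before dosing, couple peptide to mock-transfection vesicles, matching culture history, vesicle concentration and chemistry, and measure their loading, E. Estimate peptides per VLP as (600 − 0.2E)/0.8, propagating errors, and check by imaging how many green spots are also red. Base the volume on that corrected loading. If it is indistinguishable from zero, no volume is defensible, and you should try genetic display.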